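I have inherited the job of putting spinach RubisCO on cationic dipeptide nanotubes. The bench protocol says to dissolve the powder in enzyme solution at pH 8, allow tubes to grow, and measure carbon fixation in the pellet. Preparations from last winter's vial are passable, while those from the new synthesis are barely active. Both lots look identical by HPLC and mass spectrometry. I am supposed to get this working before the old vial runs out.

I suspect the old powder partly assembled in storage. Free monomers can inhibit RubisCO even though it binds finished tubes harmlessly, so another synthesis could fail too. I will check by assaying enzyme alone and with equal peptide concentrations of fresh monomer or isolated tubes.

The order needs changing. I will briefly sonicate 10–20 mM peptide without enzyme, leave it three days at room temperature, and spin at 400,000 g for one hour at 4 °C. Only after replacing the monomer-containing supernatant with fresh buffer will I add RubisCO, allow 16–20 hours at 4 °C, and pellet again.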